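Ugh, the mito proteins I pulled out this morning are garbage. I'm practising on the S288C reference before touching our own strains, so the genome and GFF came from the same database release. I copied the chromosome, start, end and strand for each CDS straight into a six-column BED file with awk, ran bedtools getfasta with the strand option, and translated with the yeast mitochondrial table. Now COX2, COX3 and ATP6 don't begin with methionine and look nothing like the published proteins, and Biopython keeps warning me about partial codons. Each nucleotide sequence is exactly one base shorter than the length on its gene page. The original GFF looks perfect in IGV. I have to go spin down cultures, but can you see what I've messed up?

Your BED starts are off by one. GFF counts from 1 and includes the end, while BED counts from 0 and excludes it, so copying the coordinates drops the leftmost base. COX2, COX3 and ATP6 are on the plus strand, so each loses the first base of its start codon and is read out of frame.

1. Rebuild the BED, subtracting 1 from the start and leaving the end alone on both strands: `awk 'BEGIN{FS=OFS="\t"} $3=="CDS" {print $1,$4-1,$5,$9,0,$7}' mito.gff > cds.bed`
2. Extract again: `bedtools getfasta -fi genome.fa -bed cds.bed -s -name -fo cds.fa`
3. Translate with table 3 as before. All three should now match their listed lengths, start with methionine and give no partial codon warning.

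COX1 and COB need one more step because they contain introns, and a six-column BED gives you each exon separately. Join the exons before translating, or run `gffread -x cds.fa -g genome.fa mito.gff`, which handles both coordinates and splicing. I'd use that for your own strains, keeping the translation in Biopython so that you get the mitochondrial code.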